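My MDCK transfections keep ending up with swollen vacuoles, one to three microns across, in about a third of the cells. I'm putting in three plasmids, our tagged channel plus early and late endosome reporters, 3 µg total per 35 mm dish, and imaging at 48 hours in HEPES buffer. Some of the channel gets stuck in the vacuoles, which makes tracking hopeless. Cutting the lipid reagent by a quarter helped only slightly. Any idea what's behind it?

My best bet is that overexpressed endosome reporters are making the vacuoles, with the channel getting trapped on its way through. That would explain why reducing the lipid helped so little. In order of likelihood, I'd consider these causes.

1. The early endosome reporter is too abundant. Excess Rab5 promotes endosome fusion, and FYVE probes interfere with PI3P-dependent sorting. Late reporters such as Rab7 or LAMP1 can contribute too. Use 50 to 100 ng of each, and check that any Rab5 construct isn't the Q79L mutant, which produces just this appearance.
2. The channel itself is swelling endosomes, through its abundance or ion transport. Drop it to 250 to 500 ng, and try a blocker or nonconducting mutant if you have one.
3. The overall transfection is too harsh. Use about 1 µg total DNA, made up with empty vector, scale the lipid down with it, and change the medium after 4 to 6 hours.
4. The imaging conditions are stressing the cells. This is only likely if vacuoles appear or grow after the buffer change, so look at a dish straight from the incubator. If so, use warm, isotonic imaging medium containing glucose and reduce the light.

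The quickest test is to transfect each plasmid alone at its current dose, with empty vector making up the 3 µg, alongside an empty-vector dish and the reduced triple mix. Look at 24 and 48 hours. Check the vacuole rims too, since the marker coating them tells you which compartment has swollen, though not necessarily which plasmid did it.

For your next tracking attempt, use the reduced mix, image at 18 to 24 hours and choose the dimmest usable cells, which also give cleaner tracks. If vacuoles persist, express only the channel and label late compartments with fluorescent dextran chased for a few hours, or early endosomes with a 5 to 10 minute pulse. If you need polarised monolayers, make a stable, inducible line.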